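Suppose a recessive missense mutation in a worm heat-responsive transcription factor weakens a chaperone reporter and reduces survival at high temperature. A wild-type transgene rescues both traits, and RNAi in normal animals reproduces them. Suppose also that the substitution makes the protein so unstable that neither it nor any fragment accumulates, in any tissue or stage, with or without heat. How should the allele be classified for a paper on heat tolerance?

Start from the ways in which a missense change can lower target expression. It can take away an activity that the targets need, or it can leave a protein that actively keeps them off. Recessiveness and rescue do not separate these routes, and neither does poor survival after RNAi in normal animals. The C. elegans allele atf-7 P58S meets all three criteria and is still a repressing gain of function. That is why a missense mutant ordinarily needs its own knockdown and a comparison with a null.

The second route, however, requires mutant protein to be present. Knockdown reverses such a defect by taking that protein away. Here, no protein or fragment accumulates under either condition, so nothing is available to hold the chaperone genes down, and knockdown would have no repressor to remove.

Only the first route remains. One good copy supplies enough factor, the transgene replaces what is missing, and RNAi imitates the shortage. Classify the allele as a loss of function, cite the absence of protein alongside the rescue, and proceed with the heat-tolerance paper.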